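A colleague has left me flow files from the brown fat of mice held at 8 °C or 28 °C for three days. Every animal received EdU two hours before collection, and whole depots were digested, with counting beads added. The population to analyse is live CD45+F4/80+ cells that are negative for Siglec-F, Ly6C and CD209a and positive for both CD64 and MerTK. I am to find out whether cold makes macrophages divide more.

The usual approach is to read EdU in an F4/80+ gate as macrophage division, and its flaw is that monocyte-derived dendritic cells can sit in that gate too. They expand in cold brown fat, and limited transcript evidence suggests that dendritic cells do most of the cycling there. This matters whenever F4/80 is what defines a macrophage.

Here, though, the cells must carry both CD64 and MerTK and lack CD209a, with eosinophils and monocytes removed. The dendritic cells are already excluded, so I can make the ordinary comparison.

1. I will check compensation, remove doublets and dead cells, and apply the supplied gates consistently to both groups.

2. I will set the EdU threshold against the negative population, using a sample without EdU if one was collected, and check that each mouse has enough events for a stable estimate.

3. For each animal, I will divide EdU+ macrophage events by all macrophage events. This gives the fraction that made DNA during the pulse.

4. I will calculate macrophages per depot as macrophage events divided by bead events, multiplied by beads added, and divided by the fraction of the digest stained. Multiplying by the labelled fraction gives labelled macrophages per depot.

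5. I will compare temperatures with the mouse as the unit of replication, plotting every animal and reporting the difference with its confidence interval.

If labelling rises, I will report increased macrophage proliferation. Two hours leaves little time for labelled marrow precursors to arrive and mature, so the signal can be read as local. It would not exclude recruitment happening as well. If labelling does not rise, I will say that we detected no increase on day three. Either way, the result belongs to macrophages, and these files are sufficient to answer the question.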